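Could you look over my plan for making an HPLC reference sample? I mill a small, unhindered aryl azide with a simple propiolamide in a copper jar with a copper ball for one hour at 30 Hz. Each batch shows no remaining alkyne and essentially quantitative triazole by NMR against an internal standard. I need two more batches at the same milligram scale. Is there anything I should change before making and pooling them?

You can keep your procedure. Changes are worth making when bulky partners react sluggishly on copper mesh, where one equivalent of sodium ascorbate and 6–8 h of milling can give far more product than a brief run on the metal alone. Your unhindered pair already reacts completely in its copper jar, so it has enough active copper, and an additive or a longer run has nothing left to convert.

Use the same charge, ball, frequency and time. Keep your shielding and azide stability precautions, and make sure any new lot is free of sodium azide, which can form explosives with copper or dichloromethane. Check each crude batch by quantitative NMR before combining them.

Rinse out the product with dichloromethane, wash with 1 M HCl, water and brine, and chromatograph. Dry the pooled material to constant mass. Because it will serve as a reference, confirm its identity by NMR and mass spectrometry, check for impurities by HPLC, and assign its content by quantitative NMR before preparing your calibration solutions.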